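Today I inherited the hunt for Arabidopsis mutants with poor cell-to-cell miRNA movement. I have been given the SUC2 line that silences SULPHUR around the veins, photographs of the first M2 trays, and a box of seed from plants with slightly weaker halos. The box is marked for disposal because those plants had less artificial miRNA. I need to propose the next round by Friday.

What actually makes a halo? Some of that RNA passes through primary plasmodesmata into sieve elements and arrives by phloem. I could be looking straight at a mutant with poor secondary plasmodesmata and still see yellow veins.

I need bleaching to depend on those channels, so I will drive the amiRNA from ATML1. The nearly colourless epidermis must then pass it into mesophyll before anything shows. I will choose a pale, fertile, single-locus line and check that mesophyll P19 restores colour while its binding-defective version does not. In the M2, I want partly regreened blades, scored as chlorotic area over rosette area.

The box stays, because having less RNA does not exclude moving it badly. For those SUC2 plants I will compare epidermis/vasculature amiRNA ratios with the parent's, and for new candidates I will use mesophyll/epidermis. Lower ratios earn follow-up, requiring normal AGO1 loading and ideally intact silencing in the producing tissue.

I cannot promise a hit rate on such thin evidence. Crossing candidates into both reporters will show whether switching helped.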